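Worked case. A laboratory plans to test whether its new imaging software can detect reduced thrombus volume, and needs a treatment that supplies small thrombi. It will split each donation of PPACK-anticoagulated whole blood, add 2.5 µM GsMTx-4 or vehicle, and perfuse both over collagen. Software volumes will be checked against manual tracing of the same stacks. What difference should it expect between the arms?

Donor differences are no obstacle, because each donation supplies both arms. The design does resemble one in which a blocker's side action is mistaken for its advertised one. GsMTx-4 at this dose lowers P2X1 calcium responses by about 40%, and P2X1 helps build thrombi in whole blood. Anyone measuring the mechanosensitive contribution should therefore compare 1 µM NF449 with and without the peptide, or risk overstating it.

That mistake arises only when the loss is assigned to a channel. This laboratory assigns it to nothing, and a thrombus made smaller partly through P2X1 tests the software equally well. It should run the two arms as planned and expect clearly smaller thrombi with GsMTx-4, very roughly a third to a half of control volume.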